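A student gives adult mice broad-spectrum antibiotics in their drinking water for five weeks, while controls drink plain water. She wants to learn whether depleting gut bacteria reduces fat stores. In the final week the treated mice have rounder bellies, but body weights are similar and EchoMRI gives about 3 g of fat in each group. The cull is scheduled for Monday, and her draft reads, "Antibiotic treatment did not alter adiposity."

**Question 1. Do her measurements justify that sentence?**

No. Antibiotics commonly enlarge the caecum, which would explain the round bellies. In germ-free mice, the scanner seems to assign the contents of a swollen caecum sometimes to water and sometimes to fat. The false share may be slight in one mouse and approach half the reading in another. If the same happens here, her treated mice could be leaner despite matching scans. The evidence is narrow and does not directly cover antibiotics, but scans alone cannot establish that these groups have similar fat mass.

**Question 2. Could she repair the readings?**

She could not do so reliably. Taking caecal weight off body weight changes the denominator of percentage fat while leaving the grams of fat wrong. Calibration does nothing about gut contents, and the error is too variable for a standard deduction. Scanning carcasses without their caeca introduces a further artefact, because fat readings can go up in ordinary control mice.

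**Question 3. What should she do on Monday and afterwards?**

She should make blindly dissected fat depots her main outcome, proceeding as follows.

1. She scans the mice alive if she wants lean mass, which remains usable as a covariate.
2. At the cull she weighs each mouse, then removes and weighs the full caecum, whose size would give away the treatment.
3. A colleague who knows neither group nor caecal size dissects and weighs the interscapular brown, inguinal white and visceral white fat, following fixed landmarks.
4. She compares each depot in grams, fitting depot mass = intercept + treatment effect + slope × size. Size is live lean mass or body mass minus full caecum, since total weight includes the extra gut contents.
5. She plots scanned fat against summed depots by group. Higher or more scattered treated readings at a given depot mass suggest caecal interference.
6. She reports the depots as an index of adiposity, because dissection misses some body fat.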